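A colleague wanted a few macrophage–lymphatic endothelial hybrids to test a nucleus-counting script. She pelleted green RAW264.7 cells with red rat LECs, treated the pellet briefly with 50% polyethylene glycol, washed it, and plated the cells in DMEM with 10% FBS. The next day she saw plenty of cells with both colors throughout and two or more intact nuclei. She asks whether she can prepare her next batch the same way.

Macrophages and LECs seldom fuse on their own in serum-rich medium. Experiments that rely on spontaneous fusion therefore use serum for overnight attachment only, followed by five days in serum-free DMEM with 1% BSA. Here, however, polyethylene glycol forced the membranes to merge before plating, so her yield does not depend on the cells initiating fusion. The FBS simply supports recovery, and withdrawing it would add needless stress. She should repeat the preparation in her usual growth medium and use the images to test her script.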